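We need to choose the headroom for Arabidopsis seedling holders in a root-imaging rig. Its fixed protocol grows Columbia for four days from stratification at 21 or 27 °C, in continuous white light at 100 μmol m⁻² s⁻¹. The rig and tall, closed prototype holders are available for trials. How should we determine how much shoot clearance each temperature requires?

Enclosure might alter growth, but your closed prototypes already allow for that. The plan also compares temperatures while another influence limits the same growth, which can make a responsive organism seem indifferent. Indeed, this lighting largely masks warm elongation in newly germinated Columbia. Someone measuring its capacity to respond would dim to about 10, start with four cool days, or try short days.

That masking misleads only when the result is extended to other conditions. Your holders will serve this exact protocol, so suppressed growth is the growth they must accommodate. Leave the settings alone, measure total shoot height in at least 30 seedlings per temperature across three runs, and allow an ordinary margin above the tallest.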